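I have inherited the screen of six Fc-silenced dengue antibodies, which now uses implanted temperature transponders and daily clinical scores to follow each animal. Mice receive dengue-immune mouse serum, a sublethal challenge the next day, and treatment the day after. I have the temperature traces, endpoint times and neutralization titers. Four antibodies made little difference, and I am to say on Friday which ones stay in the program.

Ordinarily I would drop those four, but mouse serum can reject antibodies that protect against human serum, however illness is recorded. Treatment seems to involve outcompeting enhancing antibodies, whose repertoires differ between species.

Before cutting anything, I will repeat the experiment with dose-piloted human sera from at least two donors previously infected with another serotype. I will also measure suppression of each serum's enhancement in K562 cells, which tracks protection across epitopes better than neutralization or avidity. The evidence is thin, so I will check that against our own survival data.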